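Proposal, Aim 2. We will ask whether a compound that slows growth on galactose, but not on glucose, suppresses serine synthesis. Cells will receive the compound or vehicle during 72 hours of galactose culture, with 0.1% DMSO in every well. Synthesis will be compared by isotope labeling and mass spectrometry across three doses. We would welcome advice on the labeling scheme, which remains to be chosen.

Review. Solvent effects would be the usual objection, but DMSO is matched throughout.

What needs thought is that the effect exists under only one feeding regime, which seems to confine the authors to tracers from that regime. If those reach the pathway sluggishly, even untreated cells give little signal, leaving almost no room to see a decrease. The restriction is often needless, since adaptation over days and measurement over minutes can be handled separately.

Here galactose is slow to enter glycolysis and glutamine contributes little label to 3-phosphoglycerate. Either could flatten the dose response and make an active compound appear inert.

I recommend tracing with glucose while keeping galactose as the growth sugar. At 72 hours, add a small volume of concentrated [U-¹³C₆]glucose to the existing medium, which also leaves the compound in place. Pilot the lowest dose that labels 3-phosphoglycerate well, and quench triplicates at 10 and 30 minutes. An established block can remain visible for that long, though one that glucose reverses immediately would be missed. The criterion for suppression should be lower M+3 phosphoserine and serine despite comparable M+3 3-phosphoglycerate.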